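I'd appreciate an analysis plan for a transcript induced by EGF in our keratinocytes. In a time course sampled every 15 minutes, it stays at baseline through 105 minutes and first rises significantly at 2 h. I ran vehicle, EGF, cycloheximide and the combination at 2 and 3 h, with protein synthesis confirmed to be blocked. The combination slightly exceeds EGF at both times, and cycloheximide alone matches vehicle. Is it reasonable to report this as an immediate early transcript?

Calculate inhibition from the samples you already have, using linear values in 1 − (combination − vehicle)/(EGF − vehicle). Yours will be slightly negative at both times, below the customary 20% cutoff.

Resistance at 2 h can mislead when induction began earlier, giving suppressed RNA time to catch up. Your transcript first rises at 2 h, so you tested it at onset, and an earlier harvest would have no induction to inhibit. A slow start does not itself imply a need for new protein. Go ahead and report it as immediate early.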